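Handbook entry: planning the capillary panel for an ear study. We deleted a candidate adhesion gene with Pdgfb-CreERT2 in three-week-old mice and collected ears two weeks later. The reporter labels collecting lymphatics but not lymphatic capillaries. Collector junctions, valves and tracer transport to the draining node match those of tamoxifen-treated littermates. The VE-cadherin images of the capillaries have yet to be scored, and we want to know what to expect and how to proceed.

Expect normal buttons and use the routine comparison.

1. Review the state of the collectors. Capillaries that keep a gene can still develop disorganized buttons when they empty into severely disrupted vessels. These collectors have normal walls, valves and drainage, so that cause is absent. The usual prediction from the reporter map is appropriate.

2. Select capillaries by their blind ends and network position, with LYVE1 as support. This keeps neighboring segments, whose junctions differ naturally, out of the sample.

3. Image the same ear region in mutants and tamoxifen-treated littermates, so that location, age and treatment are matched.

4. Measure button length, spacing and orientation with the genotypes concealed, and take normal ranges from the controls. Do not count discontinuity as damage, because healthy buttons are discontinuous.

5. Summarize each measure per mouse before comparing groups, because junctions within one animal are not independent.

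If the groups agree, report that the untargeted capillaries show no detectable change at this age. This panel needs no additional driver or time course.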